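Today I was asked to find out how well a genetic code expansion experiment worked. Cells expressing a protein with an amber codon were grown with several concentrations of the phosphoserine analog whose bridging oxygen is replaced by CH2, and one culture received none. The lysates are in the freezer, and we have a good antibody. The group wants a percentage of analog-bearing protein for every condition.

The natural first move is to optimize a Phos-tag gel until serine and phosphoserine separate, then hunt between them. A phosphonate has a higher second pKa, so I might expect weaker binding and a smaller shift. But the analog can travel much more slowly than either form. It can be clear of them before they have parted at all, and by the time they do, its band may be too diffuse to count properly. I could end up calling a successful experiment a failure. Keeping the run short matters most.

First, I will produce serine, phosphoserine and analog versions of our protein in E. coli as standards. They go beside every lysate, including the unsupplemented one. If the protein has native phosphorylation sites, I will add wild type from the same cells.

Next, I will try an 8% Phos-tag gel at 25 mA for 100–120 minutes and settle on the earliest stop that leaves the analog tight and well separated. If it smears, I cut the time before changing anything else. Serine and phosphoserine can share a band, and they can have a second, longer gel if anyone needs them distinguished.

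Then I will blot the resolving gel without trimming it. The band I count must align with the analog standard and depend on supplementation. My percentage is 100 × upper / (upper + lower), plotted against dose. I expect some lower band throughout.

Finally, I will check that ordinary SDS-PAGE merges the bands, remembering that full-length yield alone proves nothing about incorporation. I will request tandem mass spectrometry covering the analog, phosphoserine, serine from dephosphorylation, and glutamine from readthrough.

This migration pattern has limited support and no established mechanism. I will expect the analog on top, but trust my standards for the spacing.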